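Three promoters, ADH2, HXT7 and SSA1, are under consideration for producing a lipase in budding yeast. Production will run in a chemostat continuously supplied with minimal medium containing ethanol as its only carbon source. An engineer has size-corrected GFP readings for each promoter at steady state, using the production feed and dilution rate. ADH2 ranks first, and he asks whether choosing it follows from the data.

Rejecting ADH2 because it can disappoint in minimal medium would misplace the problem. That weakness appears when an unfed batch exhausts its glucose and turns to its own ethanol.

At steady state, synthesis of a stable reporter balances dilution, so synthesis rate equals dilution rate times reporter content. At equal dilution rates, brighter cells are therefore making protein faster. This chemostat supplies ethanol continuously, during both measurement and production, so no diauxic shift intervenes to upset the ranking. Choose ADH2, insert the lipase gene, and confirm growth and titre.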